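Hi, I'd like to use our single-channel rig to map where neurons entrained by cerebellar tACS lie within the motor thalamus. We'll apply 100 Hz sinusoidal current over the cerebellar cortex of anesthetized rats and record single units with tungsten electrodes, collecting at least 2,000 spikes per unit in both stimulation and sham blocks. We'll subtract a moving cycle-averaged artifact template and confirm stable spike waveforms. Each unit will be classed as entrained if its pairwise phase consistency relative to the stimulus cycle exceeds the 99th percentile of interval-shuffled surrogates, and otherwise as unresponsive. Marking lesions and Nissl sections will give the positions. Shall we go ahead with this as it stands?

Let's start with what the test can see. With 2,000 roughly independent spikes, the 99th percentile corresponds to a vector strength near 0.05, or about 10% sinusoidal modulation of firing. That is ample sensitivity, although bursting under anesthesia will reduce it somewhat. Phase-dependent spike loss could mimic such modulation, but 100 Hz lies below the spike band, and we are subtracting the artifact and checking waveforms. Lesions should place units within a couple of hundred micrometers, adequate for a region over a millimeter across.

Now we follow the signal. The cerebellar cortex is folded, so Purkinje cells on opposite walls of a folium can be polarized in opposite directions and favor opposite half-cycles. Their influence converges through the cerebellar nuclei, so a thalamic neuron could receive two volleys per cycle, 5 ms apart. Would those survive the trip? A fixed delay only shifts the phase. If we assume 1 ms of accumulated jitter, we keep about 80% of a 100 Hz modulation and 45% of a 200 Hz one, so two peaks could easily remain distinct.

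Pairwise phase consistency essentially estimates squared vector strength, and two equal peaks half a cycle apart cancel. A neuron with 52% of its spikes at one phase and 48% at the opposite phase has a vector strength of 0.04. We would call it unresponsive even though every spike is locked. We can't predict how common such cells are, but the balance of their inputs could vary with thalamic position, so the error could create a false spatial pattern.

We should keep the recordings as planned but change the classification before making the map. We compute phase consistency on both the phase and the doubled phase, then compare the larger value with the 99th percentile of that same maximum in the surrogates. Units that fail should be labeled "not detectably entrained," since their mean rate may still have changed.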